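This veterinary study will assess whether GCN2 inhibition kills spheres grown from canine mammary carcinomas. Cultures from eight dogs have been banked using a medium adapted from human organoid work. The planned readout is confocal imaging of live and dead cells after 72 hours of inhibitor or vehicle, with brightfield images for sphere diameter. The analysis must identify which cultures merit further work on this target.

**Primary comparison.** Each culture will receive inhibitor and vehicle, both with and without Y-27632. This common organoid additive can conceal core killing by GCN2 inhibition in human colon spheres, so dosing only in its presence risks discarding sensitive cultures. The evidence is narrow and reports are mixed, so interference in canine tissue must be tested directly.

**Conditions.** Spheres will compact for about three days before washout and dosing. Medium will remain rich, since internal nutrient gradients can suffice. Analysis requires tolerated withdrawal and comparable size and compaction.

**Endpoint.** For core and rim separately, corrected dead-cell fluorescence will equal integrated density − (object area × mean background). Each drug effect will be measured against the corresponding vehicle. Death confined to drug-treated spheres lacking Y-27632 will indicate masking, and cleaved caspase-3 will confirm apoptosis.

**Negative cultures.** We will interpret these against TP53 status and a responsive wild-type spheroid control, because killing seems to require working p53. Blockade of starvation-induced ATF4 will establish drug activity.

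**Exploratory work.** Glutamine restriction will not determine classification, because laboratories disagree over whether inhibition then kills or protects.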